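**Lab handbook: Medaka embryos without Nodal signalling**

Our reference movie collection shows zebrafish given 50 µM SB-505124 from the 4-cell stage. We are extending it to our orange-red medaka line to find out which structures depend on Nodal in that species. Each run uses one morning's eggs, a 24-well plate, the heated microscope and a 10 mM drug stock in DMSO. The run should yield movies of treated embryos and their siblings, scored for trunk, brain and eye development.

1. **Part the eggs with forceps and keep the chorions on.** The drug works without their removal.

2. **Plate them in drug-free medium at 28 °C.** Use 17 mM NaCl, 0.4 mM KCl, 0.27 mM CaCl2 and 0.65 mM MgSO4. Cleavage must proceed without inhibitor.

3. **Hold off until stages 10–11, the blastula.** This step decides the run. The zebrafish timing may seem to promise a fuller block, but medaka exposed before the blastula stage are reported to disintegrate, for unknown reasons. Allow roughly 6–8 hours from fertilization, confirm the stage under the microscope and remove younger embryos. Do not delay into gastrulation, because Nodal will have acted by then.

4. **Bring treated wells to 7.5 µM and do not wash out.** Stock volume is final volume × final concentration ÷ stock concentration, or 0.75 µL for a 1 mL well. Despite their tough chorion, medaka need only about a seventh of the zebrafish dose. Give siblings equal DMSO to reveal any solvent effects.

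5. **Record every 5 minutes at 28 °C, from about 8 to 45 hours after fertilization.** Let the recording finish, since yolk, oil droplets and filaments obscure defects until late segmentation.

6. **Score intact embryos against controls.** Look for absent somites, severe central nervous system defects and, often, cyclopia. Log disintegrated embryos in their own column, because they cannot show which structures need Nodal.

7. **Troubleshoot by the kind of failure.** If only treated embryos break up, review their stage at dosing first. If they survive with mild defects, change the concentration and retain the blastula start.

These working conditions come from a single strain and laboratory, and the frequency and dose dependence of disintegration are unknown. Before a large run with a new line, test several stages against several doses. Adopt a stage that embryos survive and the lowest consistently effective dose.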